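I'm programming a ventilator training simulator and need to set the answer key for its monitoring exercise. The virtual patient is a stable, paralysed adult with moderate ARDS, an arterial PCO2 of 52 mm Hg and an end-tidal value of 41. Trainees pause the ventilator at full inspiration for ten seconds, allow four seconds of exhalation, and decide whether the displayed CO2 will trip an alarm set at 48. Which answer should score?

Most people would apply a fixed dead-space dilution of 41/52, allow a little CO2 accumulation, and predict a silent alarm in the mid-40s. However, that dilution does not persist. A 10-second inspiratory hold plus a 4-second expiration closes the whole average gap, even in non-severe ARDS, probably through gas mixing, reopening and fuller emptying.

Model the first exhalation as arterial PCO2 plus 1–2 mm Hg. That gives 53–54, so score "the alarm trips". For realistic variation, add noise with a standard deviation near 3. These figures rest on limited evidence, so check them against paired bedside readings if possible.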